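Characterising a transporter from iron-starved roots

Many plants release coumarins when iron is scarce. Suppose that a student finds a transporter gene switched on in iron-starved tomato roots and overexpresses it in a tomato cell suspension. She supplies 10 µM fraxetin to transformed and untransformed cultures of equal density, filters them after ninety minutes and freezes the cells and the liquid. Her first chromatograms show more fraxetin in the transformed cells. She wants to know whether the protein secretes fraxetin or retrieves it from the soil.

Retrieval seems the natural answer, but her chromatograms describe only part of what the cells contain. Plant cells can glycosylate much of a fraxetin dose within about an hour and store the products. A secreting protein can cut this store severalfold and still leave more free fraxetin inside. The reason for that rise has not been established, nor has how commonly it occurs, so each system needs its own accounting.

She should first locate the glycosides by LC-MS of fed and unfed control cells. She then measures fraxetin and its glycosides in acidified methanol extracts and in the liquid, with fraxin as the glycoside standard. Summing all forms in moles per culture gives C for the cells and M for the liquid:

Retained fraction = C/(C + M)

Provided that both cultures return a similar proportion of the fraxetin supplied, a smaller fraction in the transformed culture, together with a larger M, indicates secretion. A larger fraction and a smaller M indicate retrieval. Either result gives the net direction, while leaving open whether the protein carries fraxetin itself or a glycoside.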